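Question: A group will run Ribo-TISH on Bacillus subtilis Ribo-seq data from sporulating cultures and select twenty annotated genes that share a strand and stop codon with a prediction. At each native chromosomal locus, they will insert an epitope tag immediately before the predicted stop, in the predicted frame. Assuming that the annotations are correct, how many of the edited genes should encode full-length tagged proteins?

Model answer: The selection relies on agreement at one extremity, which lets a portion pass for the entirety. In bacteria, Ribo-TISH largely predicts short nested fragments, so a claim to have recovered whole genes would need substantial reciprocal overlap, such as 70%.

However, truncation misleads only when the predicted start or length is used. This design uses just the stop and frame, which are identical for a gene and its in-frame fragment. The chromosome supplies everything upstream.

All twenty should therefore encode full-length fusions, even if every prediction is a fragment. The group can match by stop codon and place the tags as planned, with no overlap filter.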